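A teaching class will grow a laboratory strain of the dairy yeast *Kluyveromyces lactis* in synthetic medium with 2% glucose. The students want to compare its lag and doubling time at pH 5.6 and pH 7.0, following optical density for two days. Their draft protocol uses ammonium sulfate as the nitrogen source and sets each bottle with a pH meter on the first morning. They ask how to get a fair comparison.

**Why are the draft and its obvious repairs poor choices?**

Budding yeast acidifies ammonium medium, typically to around pH 3.5 in two days, so the bottle labels would stop describing the cultures. In baker's yeast, even 35 mM citrate-phosphate at pH 7 causes a long lag, as does unbuffered urea-only medium. Such delays would distort the very quantity being compared.

**What should the class prepare?**

Each liter needs 2.5 g urea, 2.5 g ammonium sulfate, 20 g glucose, any required drop-out supplement and 1.7 g nitrogen base without amino acids or ammonium sulfate. The pH 5.6 bottle gets 11.6 mM Na₂HPO₄ and 4.2 mM citric acid, and the pH 7.0 bottle gets 16.5 mM and 1.8 mM. Students adjust with either stock and then filter-sterilize, as urea decomposes on heating.

**Does this recipe suit their species?**

Yes, it does. Laboratory *K. lactis* grows normally in it and drifts by less than half a unit. The class should use it for both conditions and write the final pH next to each doubling time.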